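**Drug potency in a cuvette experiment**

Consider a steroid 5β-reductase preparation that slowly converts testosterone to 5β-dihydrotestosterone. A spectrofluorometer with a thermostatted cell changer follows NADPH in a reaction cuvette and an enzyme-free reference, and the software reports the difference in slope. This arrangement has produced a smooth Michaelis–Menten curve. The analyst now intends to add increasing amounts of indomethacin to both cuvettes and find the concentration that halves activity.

A paired reference appears to take care of the drug, but subtraction is dependable only when the reaction slope stands well clear of the reference slope. Indomethacin weakens NADPH fluorescence, while inhibition and subsaturating substrate leave very little turnover to detect. The reference can end up falling more steeply than the sample, even on an instrument that measured Km well. Converting the difference with a dose-specific calibration factor merely divides a negative rate by a positive number.

The remedy is to treat each cuvette as a timed incubation. Withdraw a sample into cold acetonitrile at a fixed time within the linear period. Add an internal standard, remove protein, extract and derivatise the steroids, and determine 5β-dihydrotestosterone by GC-MS against authentic material. The reference should contain none. Calculate v = [product]/time and fit 100 × v/v₀ against drug concentration, where v₀ is the rate with solvent alone.

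How widely the optical failure extends across enzymes and instruments is not established. Keeping the trace from each sampled cuvette allows a direct check.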